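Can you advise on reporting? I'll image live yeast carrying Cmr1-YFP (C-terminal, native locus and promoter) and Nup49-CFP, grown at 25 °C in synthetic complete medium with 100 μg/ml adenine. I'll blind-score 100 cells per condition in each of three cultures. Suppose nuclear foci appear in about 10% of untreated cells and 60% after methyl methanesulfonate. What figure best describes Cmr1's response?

You are scoring whether each cell has a nuclear focus, so the natural measure is the percentage of cells with at least one focus inside the Nup49 ring. Calculate it separately for each culture, since the cultures are your independent replicates and n is three.

Counting 100 cells gives a sampling error of roughly 3 percentage points at 10% and 5 points at 60%. A 50-point difference is far beyond that, and blind scoring protects you from favouring borderline foci in treated cells.

One might wonder whether YFP itself drives the clustering. To explain your result, it would have to make Cmr1 aggregate in half the cells, and only after treatment. Tags are most troublesome when the fusion is overexpressed or the fluorophore oligomerises strongly. YFP dimerises weakly, at roughly 100 micromolar, whereas a modestly expressed nuclear protein would be around the low micromolar range or below. Yours is expressed from its own promoter, folds at a gentle 25 °C, and forms no foci in 90% of untreated cells. Nothing here points to the tag as the cause, and naming the fusion in your report describes the measurement adequately.

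Give both percentages rather than the ratio alone, because the ratio is sensitive to the small baseline. A baseline of 8% or 12% would turn sixfold into 7.5-fold or fivefold while barely moving the absolute difference. Plot the three paired culture values with their mean and standard deviation, and state the methyl methanesulfonate dose and exposure time.

I would write: "The proportion of cells with nuclear Cmr1-YFP foci rose from about 10% to 60% after methyl methanesulfonate, an increase of 50 percentage points (about sixfold; three cultures, 100 cells per condition per culture, scored blind)."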